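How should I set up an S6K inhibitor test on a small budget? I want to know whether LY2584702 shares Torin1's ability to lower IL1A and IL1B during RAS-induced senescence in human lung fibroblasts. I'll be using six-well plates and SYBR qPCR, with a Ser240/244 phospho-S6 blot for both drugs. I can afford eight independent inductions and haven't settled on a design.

Best answer: Your benchmark acts upstream of the thing you're testing. An upstream block reaches branches that a downstream one misses, so two treatments can look identical on a shared marker and differ elsewhere. Both your drugs should clear phospho-S6, but a design that counts on a Torin1-sized transcript response risks an uninformative "not significant".

LY2584702 lowers IL1A and IL1B only slightly in this system. It spares 4EBP1 phosphorylation, which may contribute, though the cause remains open. Don't borrow from knockdown either: depleting S6K1 or S6K2 cuts cytokines while phospho-S6 hardly moves. That band simply doesn't forecast these transcripts.

Take 20%, or 0.32 cycles, as a working guess. With a standard deviation of 0.5 cycles for paired differences, detecting it would take roughly 26 pairs. With eight, aim to exclude a large effect. Split every induction between vehicle and 2 µM inhibitor, refreshed every two days, with 25 nM Torin1 and combined S6K1/2 knockdown as positive controls. Report the confidence interval for the paired ΔCt difference, and state whether it rules out a halving, which is one cycle.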